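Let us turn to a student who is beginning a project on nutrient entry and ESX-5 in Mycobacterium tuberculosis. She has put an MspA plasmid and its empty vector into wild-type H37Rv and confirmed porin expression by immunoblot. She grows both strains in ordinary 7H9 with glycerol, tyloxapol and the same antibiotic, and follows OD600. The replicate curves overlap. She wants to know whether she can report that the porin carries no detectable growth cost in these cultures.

She can, and it is worth seeing why the medium gives us no reason to hesitate. There is a neighbouring experiment in which 7H9 misleads you. When MspA is expressed in a conditional ESX-5 strain, the few micromolar copper and zinc in the broth can each inhibit growth, even before you repress anything. The iron is tolerated. To test rescue in such a strain, you make the base yourself and leave out both copper and zinc.

Now look at her host. It is wild type, so its ESX-5 genes are under their own control, and wild type carrying MspA grows normally at those metal concentrations. She has no need to change her broth.

She should therefore do the ordinary analysis. She plots the natural logarithm of OD600 against time, fits the straight portion for each culture, and divides ln 2 by the slope to get the doubling time. She compares doubling times, lags and final densities, with their spread across replicates. Then she reports no detectable cost of MspA in this host and medium.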